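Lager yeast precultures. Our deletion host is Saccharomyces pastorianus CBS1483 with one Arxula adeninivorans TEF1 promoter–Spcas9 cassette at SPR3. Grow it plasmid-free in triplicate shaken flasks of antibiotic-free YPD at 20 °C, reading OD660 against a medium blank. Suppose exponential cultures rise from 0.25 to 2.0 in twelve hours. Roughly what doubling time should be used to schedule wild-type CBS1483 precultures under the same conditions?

The strain being measured makes Cas9 constitutively, whereas the strain being scheduled does not, so any cost of that expression would make the host look slower than wild type. For this to upset a schedule, the cost would need to be substantial, and there is little reason to expect that here. A single integrated cassette makes only a small share of the cell's protein. With no plasmid there is no guide RNA to direct cutting, and no plasmid maintenance or antibiotic stress. The insertion site, SPR3, encodes a sporulation-specific septin that is not needed for vegetative growth in YPD.

Any remaining burden is likely to be a few percent at most. As a rough illustration, a 5% difference would move a twelve-hour preculture by a little over half an hour, comparable to ordinary variation in inoculum and lag. The host is therefore a reasonable stand-in for CBS1483.

The rise from 0.25 to 2.0 is eightfold, or three doublings in twelve hours. That gives a doubling time of about four hours and a specific growth rate of about 0.17 per hour.

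Use four hours for wild-type precultures in shaken YPD at 20 °C. For example, exponentially growing cells diluted to an OD660 of 0.125 should reach about 2.0 in sixteen hours, and a start near 0.03 should reach the same density in twenty-four hours.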